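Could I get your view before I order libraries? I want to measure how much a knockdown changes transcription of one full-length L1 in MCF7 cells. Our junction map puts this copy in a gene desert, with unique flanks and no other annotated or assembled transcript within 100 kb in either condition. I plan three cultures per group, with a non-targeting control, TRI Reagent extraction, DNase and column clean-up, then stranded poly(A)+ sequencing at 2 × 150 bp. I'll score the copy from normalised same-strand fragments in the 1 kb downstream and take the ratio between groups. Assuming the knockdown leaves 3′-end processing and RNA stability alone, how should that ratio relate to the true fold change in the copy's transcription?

The downstream signal comes from transcripts that pass the L1's own weak polyadenylation signal and end at a site in the flank. These molecules are polyadenylated, so they survive selection, and their unique sequence identifies the copy. Their abundance depends on the transcription rate, the fraction reading through and their lifetime. With processing and stability unchanged, the last two factors cancel between groups, even if only a minority of transcripts read through.

An unrelated transcript crossing the window could give the same signal from a silent L1 and would distort the ratio. To matter, it would have to supply an appreciable share of the same-strand fragments. The gene desert, unique flanks and absence of any other assembled transcript within 100 kb in either condition make that unlikely, since a transcript abundant enough to compete should have left evidence of itself. Residual genomic DNA should also contribute little after DNase and poly(A) selection, and would appear on both strands and across neighbouring regions. A silent copy should therefore give an almost empty window, whereas an active one should give same-strand coverage beginning at its 3′ junction.

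The remaining limitation is that a single read-through window may collect few fragments. As a rough guide, 100 fragments in total per group gives about 14% counting uncertainty in the ratio, while ten gives about 45%. This affects the depth required, and a nearly silent control would permit only a lower bound on induction, but it does not undermine the method for an expressed copy.

The normalised downstream ratio should therefore approximate the true fold change in this copy's transcription, so that a threefold increase gives about threefold more signal. No correction for read-through efficiency is needed, and the libraries can be ordered as planned.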